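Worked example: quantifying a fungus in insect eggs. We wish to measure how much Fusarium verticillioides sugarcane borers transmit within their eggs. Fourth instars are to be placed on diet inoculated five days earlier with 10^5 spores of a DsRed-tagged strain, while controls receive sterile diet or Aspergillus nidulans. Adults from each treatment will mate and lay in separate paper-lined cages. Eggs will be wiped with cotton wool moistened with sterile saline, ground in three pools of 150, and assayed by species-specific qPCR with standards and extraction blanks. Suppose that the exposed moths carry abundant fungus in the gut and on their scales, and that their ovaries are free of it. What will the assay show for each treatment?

The obvious expectation is that eggs from exposed moths will test positive, both controls will test negative, and the standard curve will give the amount of fungus transmitted inside the eggs.

However, grinding whole eggs mixes their contents with whatever is on the shell. With the ovaries free of fungus, there is no evident route into the developing egg. There is an easy route onto its surface, because these moths shed contaminated scales and gut waste onto the paper where they lay. Borer eggs are deposited in sticky, overlapping masses, and a saline wipe will neither clean the crevices nor remove all fungal DNA. Pooling 150 eggs adds these residues together, and qPCR can detect a handful of spores, living or dead.

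The exposed group's pools will therefore very probably be positive, perhaps at quite variable levels. The sterile-diet and A. nidulans pools should be negative, as should the extraction blanks. Those negatives cannot locate the fungus, since none of the controls had F. verticillioides available to coat the shells.

To measure internal fungus, treat eggs with hypochlorite under conditions that destroy surface DNA, and confirm removal using clean eggs deliberately coated with spores. Assay the washes too, and look for DsRed inside sectioned eggs. Properly decontaminated eggs should be negative here.

As designed, the assay will report fungus carried on the eggshells, and that value cannot be taken as transmission within the eggs.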